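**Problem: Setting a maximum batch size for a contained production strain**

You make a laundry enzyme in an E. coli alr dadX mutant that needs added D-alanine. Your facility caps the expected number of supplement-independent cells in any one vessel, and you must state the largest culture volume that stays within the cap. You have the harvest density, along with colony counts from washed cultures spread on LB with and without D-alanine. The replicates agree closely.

Most people would multiply the LB escape frequency by the harvest density and divide the cap by that product. This can permit a batch about ten times too large. Cells that barely manage without D-alanine probably have weak walls and burst on LB before forming colonies. Every replicate suffers the same loss, so their agreement cannot expose it.

**Solution: Remeasure on agar that protects fragile cells before calculating the volume.**

1. Autoclave 75 g/L brain-heart infusion with 20 g/L agar. Separately autoclave 200 g/L sucrose with 10 mM magnesium sulfate, then combine equal volumes.
2. Pour this agar and LB, each with and without 200 µg/mL D-alanine.
3. Wash several independent cultures and divide each between the media, using dilutions on supplemented plates for viable counts. Include the parent strain.
4. Incubate at 37°C until colony numbers stop rising.
5. Restreak candidates on the selective agar they came from, since LB could reject true escapees.
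6. For each medium, divide confirmed escapees by viable cells plated and attach a confidence interval. If nothing grows, use three divided by cells plated as the 95% upper bound. Plate enough cells for that bound to support your intended volume.
7. Take the higher frequency and calculate: maximum volume in mL = cap ÷ (escape frequency × viable cells per mL).

Do not simply divide your old volume by ten. That rough gap rests on a few E. coli strains, and only paired plates will show yours. The agars also differ in nutrients, so bursting remains the likely explanation without being proven.

If the permitted volume is too small and you add a metC deletion, repeat the whole measurement. A large gain on LB may disappear on protective agar. Survival after a spill needs its own test under the relevant conditions.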